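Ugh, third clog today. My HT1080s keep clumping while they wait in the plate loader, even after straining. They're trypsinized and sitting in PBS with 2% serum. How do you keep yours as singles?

Add 2 to 5 mM EDTA, and make sure your PBS is free of calcium and magnesium. Serum puts back enough calcium for the cells to stick together again after straining, so swapping it for 0.5% BSA helps too. Quench the trypsin with medium as usual, wash once, and resuspend in the cold buffer at about 1 million per mL. For today's plate, add 2 microliters of 0.5 M EDTA per 200 microliter well, pipette thoroughly and strain again.

If the clumps are stringy or slimy, suspect DNA from dead cells. Treat with DNase I at about 50 to 100 micrograms per mL for 15 minutes at room temperature in HBSS with calcium and magnesium, then wash into the EDTA buffer, since EDTA blocks the enzyme. Harvesting at around 70% confluence and spinning gently at 300 g reduces the damage, and Accutase is worth trying if viability stays poor.

If only the later wells clog, the cells are settling and warming up. Turn on mixing before each well and load just 20 to 30 minutes' worth, keeping the rest on ice. When long waits are unavoidable and your readout allows it, fix freshly dispersed cells in 2% formaldehyde for 15 minutes, mixing as you add it.

Run a cleaning cycle and a water rinse before restarting, because three clogs in a day may be one that never fully cleared.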